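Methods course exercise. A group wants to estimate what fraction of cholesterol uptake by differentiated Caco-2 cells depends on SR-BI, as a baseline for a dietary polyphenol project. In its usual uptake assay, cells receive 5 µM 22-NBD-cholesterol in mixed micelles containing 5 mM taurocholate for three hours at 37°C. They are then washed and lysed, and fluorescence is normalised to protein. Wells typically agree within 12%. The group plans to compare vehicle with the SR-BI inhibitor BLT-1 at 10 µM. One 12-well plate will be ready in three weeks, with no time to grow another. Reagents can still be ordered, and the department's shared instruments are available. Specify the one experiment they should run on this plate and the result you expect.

The group wants a fraction of cholesterol uptake, and it has twelve wells to get it. With six per arm and 12% variation between wells, the standard error of the difference would be about 7% of control. That can resolve a moderate effect, but leaves little room for extra conditions.

I next ask whether the usual signal represents cholesterol. The NBD group makes the sterol more polar and changes how it leaves micelles, enters membranes and moves within cells. Its dependence on SR-BI need not match that of cholesterol itself, though results differ between labs on whether this probe misses SR-BI activity. Three hours also allows efflux and storage to shape the total, potentially hiding a difference in entry rate. A small BLT-1 effect would then be uninterpretable, however well the replicates agreed.

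Shortening the incubation would address only the second problem. Three weeks should be enough to order deuterated cholesterol and arrange measurement on a shared mass spectrometer. That tracer behaves much like native cholesterol and can be distinguished from the cells' own pool.

I am less worried about taurocholate, which differentiated monolayers should tolerate in mixed micelles at this concentration. BLT-1 at 10 µM is generous, but micelles may sequester some, and brief exposure limits toxicity. Because its specificity is imperfect, I would describe the result as the BLT-1-sensitive fraction.

I would run six vehicle wells against six BLT-1 wells, pretreating for an hour and maintaining treatment during a 30-minute incubation with 5 µM cholesterol-d7 in the usual micelles. I would measure total cellular tracer after saponification, normalise to protein, and calculate one minus the ratio of inhibited to vehicle uptake. My two precautions would be to confirm detection with spiked standards beforehand and to wash with cold taurocholate to remove adhering tracer. I expect uptake to fall by roughly 30%, plausibly 15–50%, since NPC1L1 and passive transfer should continue to contribute. I am fairly confident of partial inhibition, but much less sure of its size.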